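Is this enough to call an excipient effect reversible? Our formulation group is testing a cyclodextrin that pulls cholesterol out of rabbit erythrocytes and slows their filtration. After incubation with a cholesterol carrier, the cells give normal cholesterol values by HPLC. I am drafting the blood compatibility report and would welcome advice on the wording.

Most people stop at HPLC, but it passes cells that have regained cholesterol yet still lack their rim domains and filter badly.

Stain live control, exposed and replenished cells with mCherry-D4, which binds cholesterol (0.55 µM, 25 minutes, 20 °C). Wash, mount identically, and tally edge and central spots under a confocal microscope. Write "reversible" only if spot number, edge share and filtration also return to the control range. Otherwise, specify what recovered. Support for this is limited, so check that your rabbit controls have edge spots at all.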